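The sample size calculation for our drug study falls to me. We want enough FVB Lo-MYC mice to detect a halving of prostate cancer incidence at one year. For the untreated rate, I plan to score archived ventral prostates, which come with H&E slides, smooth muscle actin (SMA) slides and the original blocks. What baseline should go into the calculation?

Counting SMA-poor glands as cancer is the usual shortcut, but it could inflate my baseline and leave us underpowered. Lo-MYC cribriform intraepithelial neoplasia often sheds nearly all its SMA yet keeps some basal cells. I'll require stromal extension and add keratin 5, separating apparent microinvasion (buds entering stroma) from unequivocal carcinoma (infiltrating glands without basal cells, confirmed deeper). Better accuracy isn't proven, nor is it settled whether complete SMA gaps with basal cells already mean invasion. I'll report both rates, calculate group sizes for each, and budget for the larger.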